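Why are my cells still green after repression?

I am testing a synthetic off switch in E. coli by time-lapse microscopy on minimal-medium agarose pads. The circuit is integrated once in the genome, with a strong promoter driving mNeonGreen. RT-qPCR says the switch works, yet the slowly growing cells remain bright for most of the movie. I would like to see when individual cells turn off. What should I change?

Cells stay bright because repression only stops new production, and slow growth barely dilutes the mNeonGreen already present. An ssrA degradation tag lets ClpXP remove it, provided your strain has that protease.

Use ASV first. You will see AAV recommended as the middle speed, but that advice comes from plasmids. With an integrated circuit, it can make your on state indistinguishable from autofluorescence, even with a strong promoter. mNeonGreen is more sensitive to tags than many fluorescent proteins, so supposedly slow ASV should get you a half-life of about an hour. The fastest tag, LVA, also risks darkness and can increase cell-to-cell variation.

This guidance derives from Salmonella and has not held uniformly across labs, so test it. Compare ASV and untagged versions at one locus with nonfluorescent cells. If they are susceptible, add chloramphenicol and spectinomycin to liquid cultures and measure every ten minutes for three hours. Remove background, normalize to density, and note when the tagged-to-untagged ratio halves. Match the growth conditions of your movies, then confirm that fading follows the shutoff you see by RT-qPCR.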